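Natural killer cells in mixed blood cultures make less interferon after three days in low oxygen, yet more than controls after seven. The controls probably lose output as they divide, masking the early suppression.

Water bacteria in fish tanks shift under low antibiotic doses, then resemble controls soon after dosing ends, possibly because water exchange flushes out drugs and cells. In each case, a late sample misses something real.

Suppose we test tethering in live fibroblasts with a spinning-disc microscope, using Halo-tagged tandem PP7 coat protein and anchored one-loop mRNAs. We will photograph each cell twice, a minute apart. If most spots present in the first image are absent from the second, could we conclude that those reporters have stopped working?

Two distant observations cannot describe a state that changes quickly. Binding corresponds to the early disturbance, and the empty loop to the recovered sample, so we risk rejecting functional reporters. Unlike those responses, binding can recur, which calls for a movie.

In U2OS cells this protein stays only about 3.6 s per visit, despite nanomolar affinity, and loops are repeatedly refilled. Fibroblasts may behave similarly, so check:

1. Confirm that the instrument detects single molecules.
2. Image every 2 s for five minutes. Working reporters should regain signal.
3. Provisionally score any 8 s colocalisation as recruitment, against a no-loop control.
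4. Measure dwell separately with sub-second frames, varying laser power to distinguish dissociation from bleaching.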